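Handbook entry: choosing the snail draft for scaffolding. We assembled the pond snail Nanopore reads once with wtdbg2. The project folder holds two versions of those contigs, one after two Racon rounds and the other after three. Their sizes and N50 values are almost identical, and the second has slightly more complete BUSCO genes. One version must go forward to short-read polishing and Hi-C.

1. Check where the drafts came from. Separate wtdbg2 runs with ordinary and homopolymer-compressed k-mers can recover different genes and break in different places, so they deserve a comparison of BUSCO identifiers and possibly a merge. These drafts share one run, so neither offers new joins.
2. Confirm that the BUSCO settings matched, so that the scores are comparable. The remaining difference reflects polishing.
3. Take the higher-scoring version forward to Pilon, which corrects residual base errors. Merging two versions of the same contigs would close no gaps.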